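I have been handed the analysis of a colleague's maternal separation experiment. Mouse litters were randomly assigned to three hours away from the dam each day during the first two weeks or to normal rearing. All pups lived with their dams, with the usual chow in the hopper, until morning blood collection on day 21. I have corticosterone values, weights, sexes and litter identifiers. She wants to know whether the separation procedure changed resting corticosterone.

These values arise from each pup's rearing, feeding and condition at sampling. When separated pups are also weaned early onto incomplete recovery gel, poor nutrition may raise corticosterone, and the rise can disappear on chow. Here, though, both groups stayed with their dams and had the same chow through day 21. There is no special weaning diet to account for.

I will do the usual analysis, fitting rearing group and sex with litter as a random effect. I will report the group difference and its confidence interval as the effect of her separation procedure.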